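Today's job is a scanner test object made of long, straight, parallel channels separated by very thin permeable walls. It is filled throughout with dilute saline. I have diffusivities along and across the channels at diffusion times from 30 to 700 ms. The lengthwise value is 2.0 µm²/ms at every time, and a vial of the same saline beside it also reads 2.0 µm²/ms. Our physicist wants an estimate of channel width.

Can I fix free diffusivity D0 to the axial value in a permeable barrier fit? In muscle I would hesitate, because axial diffusivity tends to exceed the D0 fitted from radial data, making fibres look too narrow. Here the channels hold only saline, and the vial independently gives its free diffusivity, which matches the axial reading. Scaling it down would introduce an error. I'll fix D0 at 2.0 µm²/ms as usual, fit the radial curve for time scale τ and barrier density ζ, and report width as 2√(D0·τ)/ζ.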